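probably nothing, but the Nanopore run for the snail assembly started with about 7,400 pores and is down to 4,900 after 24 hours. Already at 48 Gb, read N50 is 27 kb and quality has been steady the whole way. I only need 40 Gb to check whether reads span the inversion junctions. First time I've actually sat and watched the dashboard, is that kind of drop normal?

Yes, that's normal. Pores gradually block or wear out during every run, and having about two thirds left after 24 hours is healthy, particularly with snail DNA and a 27 kb N50.

You're already past your 40 Gb, so provided that figure is mostly passed reads, you can start mapping to the junctions now. Look for several reads crossing each one, anchored in a few kilobases of unique sequence on both sides.

Unless someone needs the flow cell, I'd leave it running while you check, since extra long reads will help the assembly. If you'd rather reuse it, stop now, wash it and refrigerate it in storage buffer.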